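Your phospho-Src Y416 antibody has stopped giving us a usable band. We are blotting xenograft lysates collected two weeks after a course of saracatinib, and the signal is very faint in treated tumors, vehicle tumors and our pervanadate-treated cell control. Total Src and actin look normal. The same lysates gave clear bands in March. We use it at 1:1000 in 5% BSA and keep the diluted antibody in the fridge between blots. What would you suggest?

The likeliest cause is that the stored antibody dilution has gone off. Your pervanadate control is faint too, so saracatinib doesn't explain it, and normal total Src and actin argue against loading or transfer problems.

1. Make a fresh 1:1000 dilution from stock in new 5% BSA in TBST and incubate overnight at 4°C. Diluted antibody weakens with reuse, storage and microbial growth.
2. If that fails, suspect phosphate loss from the lysates since March, which leaves total protein looking normal. Prepare new lysate from frozen tumor with phosphatase inhibitors, including 1 mM activated orthovanadate.
3. If fresh lysate is also faint, suspect the antibody stock or detection reagents. Try fresh secondary and ECL, particularly if your total Src and actin antibodies use a different secondary, then replace the primary.

One gel will separate these. Run duplicate lanes of your March control and freshly treated cells (100 µM newly made pervanadate, 10 to 15 minutes), cut the membrane, and probe one half with each dilution. If the new dilution restores both bands, you're done. If only the fresh lysate works, the old samples have deteriorated. If neither works with fresh detection reagents, send technical support the lot number and both dates' images.

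For future blots, keep diluted antibody no more than about a week and store lysates in single-use aliquots at -80°C.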